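A cell biologist would naturally assume that bafilomycin, which blocks the final digestion step of cellular recycling, leaves earlier steps alone. Yet it raises an initiation signal in fed cells, probably through reactive oxygen species. Against that raised baseline, the response to starvation can look too small.

Fluorescent markers for the lipid PI3P invite similar trust, because cells expressing them release cargo normally. In fact, they sequester the lipid and disperse the central compartment through which cargo usually travels. In each case, the measuring tool alters the reference condition.

**Worked case**

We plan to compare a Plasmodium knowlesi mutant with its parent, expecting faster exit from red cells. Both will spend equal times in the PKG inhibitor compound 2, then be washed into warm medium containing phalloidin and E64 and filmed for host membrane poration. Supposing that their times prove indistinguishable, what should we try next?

Both lines are measured under an agent that touches the pathway, and such agents can shift the baseline enough to conceal a contrast. Like bafilomycin, E64 blocks a final step, here host rupture. Like cargo release, poration carries on without proving that all is well. We might therefore dismiss a gene that matters.

In P. falciparum, E64 can delay vacuole rupture and poration about twofold, by an unknown route. Limited evidence suggests that it also masks early egress. Equal treatment is no protection, since the gene may act through the drug's target. Reports are mixed, and P. knowlesi needs its own check.

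Repeat without E64, filming within about four minutes of washout and retaining already ruptured cells as early events. Let these films set the window and timings. Run E64 separately, and compare the gap in vacuole rupture times between lines under each condition, across independent experiments.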